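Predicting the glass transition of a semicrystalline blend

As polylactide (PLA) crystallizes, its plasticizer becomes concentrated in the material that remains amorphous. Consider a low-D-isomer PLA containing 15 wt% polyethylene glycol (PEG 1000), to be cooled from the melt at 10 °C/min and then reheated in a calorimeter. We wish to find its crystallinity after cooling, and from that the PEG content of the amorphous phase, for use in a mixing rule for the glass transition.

This blend solidifies as α, despite showing two customary marks of α′: a cooling peak below 100 °C and a pre-melting exotherm. Adopting the α′ enthalpy exaggerates crystallinity by some three-tenths, and thus overstates PEG enrichment.

Treat reheating separately, and verify the cooled form by X-ray diffraction against neat PLA crystallized at 140 °C (α) and 85 °C (α′). For α,

X = Q/(45.7 + 0.74T − 0.0011T²),

where Q is the heat, in J/g of PLA, integrated from the melt to T (°C). Assuming all the PEG stays dissolved, enter 0.15/(1 − 0.85X) as its weight fraction in the mixing rule.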